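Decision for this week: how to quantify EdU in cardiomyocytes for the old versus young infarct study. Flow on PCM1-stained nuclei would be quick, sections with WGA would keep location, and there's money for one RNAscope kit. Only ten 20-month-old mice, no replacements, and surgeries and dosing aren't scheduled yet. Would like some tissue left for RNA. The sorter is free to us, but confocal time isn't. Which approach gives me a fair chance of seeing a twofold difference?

I'd use flow on PCM1-stained nuclei. At labeling rates around 0.1%, you need roughly 100,000 myocyte nuclei per heart to collect 100 positives, which is expensive by confocal.

Infarct all ten old mice alongside ten young ones, deliver EdU by four-week minipumps placed at ligation, and harvest on day 21. Myocyte DNA synthesis can peak around days 12 to 15 in young adults. Old mice may differ, so stopping earlier could make a delayed response look smaller. With seven or eight survivors per group, twofold is detectable if variation between animals stays around 40% or less.

Dissect border and remote zones separately, freezing a little of each for RNA, and fix one thin slice to confirm location with WGA. Skip the RNAscope kit.

Practice on young hearts first, checking the timing in your strain and including a no-EdU control. Gate singlets tightly, since attached interstitial nuclei create false positives, and record DNA content, because EdU also marks polyploidization.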